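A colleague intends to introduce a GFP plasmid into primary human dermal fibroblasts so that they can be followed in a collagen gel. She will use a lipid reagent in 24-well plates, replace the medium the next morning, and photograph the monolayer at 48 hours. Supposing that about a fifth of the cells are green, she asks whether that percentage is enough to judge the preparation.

A percentage from such photographs comes from the cells that stayed attached through transfection and feeding. Any that died and detached are missing, so a depleted well can score as highly as a full one.

In sensitive human cancer lines, plasmid lipofection can kill over half the cells in two days, much of it by caspase-dependent apoptosis. The pan-caspase inhibitor Q-VD-OPh prevents most of that apoptosis, and its benefit is established in HeLa and AsPC-1. For primary fibroblasts, that is a reason to run a small comparison before choosing a protocol.

1. Seed three wells for transfection with inhibitor and three for transfection with matched DMSO, along with untransfected controls. Keep cell numbers equal.

2. Prepare 50 mM Q-VD-OPh in DMSO. Stock volume is final concentration times well volume divided by stock concentration, so 100 µM in 500 µL takes 1 µL. Vehicle wells get 1 µL DMSO, or 0.2%.

3. Make these additions 20 minutes before the complexes, and include them again in the morning's fresh medium. Count any cells removed at that feeding, so that their loss is recorded.

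4. At 48 hours, pool each well's floating and attached cells. Count them and measure dye exclusion and GFP fluorescence.

5. Multiply total cells by the viable fraction and then by the green fraction among viable cells. This yield matters most, because it is the number she can actually put in a gel. A higher green percentage would not by itself prove better delivery, since transfected cells may simply have survived.

Treated cells should be washed twice before entering the gel, and she should check their growth before relying on it in a long experiment. She should adopt the inhibitor if it raises yield, and otherwise try less DNA or lipid first.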